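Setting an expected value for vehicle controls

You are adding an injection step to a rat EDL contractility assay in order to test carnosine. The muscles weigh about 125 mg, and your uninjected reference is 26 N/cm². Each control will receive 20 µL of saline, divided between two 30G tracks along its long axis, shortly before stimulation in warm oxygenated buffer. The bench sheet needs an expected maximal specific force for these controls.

A quick estimate from the needle's cross-section would put about 25 N/cm² on the sheet and make ordinary controls look like failed dissections. Enter 0.7 × 26, or about 18 N/cm².

The two tracks themselves cost roughly 30% of maximal force, and this much saline adds no detectable penalty. Halving the volume is therefore unlikely to help. If you need stronger muscles, try one track or shorter tracks, and then keep that technique constant.

The factor has only thin support, so verify it on your rig. Prepare uninjected muscles, muscles pierced without fluid, and saline muscles on the same schedule. Stimulate at 100–200 Hz, since a damaged EDL can still twitch normally. The uninjected set should reach your reference, with the other two close together below it. Update the sheet with your own saline-to-uninjected ratio. Suspect the solution or volume if saline gives much less force than piercing alone.

Judge carnosine against the saline controls, and include absolute specific force in your report.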